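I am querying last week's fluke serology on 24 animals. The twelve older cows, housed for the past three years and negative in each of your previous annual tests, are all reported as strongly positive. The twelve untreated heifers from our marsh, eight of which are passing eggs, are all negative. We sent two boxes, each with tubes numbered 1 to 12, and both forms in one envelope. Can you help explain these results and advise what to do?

The two boxes were almost certainly matched to the wrong forms. Untreated heifers passing fluke eggs should be antibody positive, and long-housed, previously negative cows should remain negative. With identical tube numbers and the forms separate from the boxes, this could easily have happened when we booked them in or loaded the plate, or during packing. I am sorry for the confusion. Please disregard the report, and do not treat the cows on the strength of it.

We will check any retained packaging, the tube labels and the plate record. If these show exactly where the exchange occurred, we will issue a corrected report. Retesting the same tubes would not establish whose blood they contain, and we cannot simply reverse the results on an assumption.

If the records are inconclusive, fresh blood from three cows and three of the egg-positive heifers will settle it at group level. For reliable individual results, rebleed all 24. Please label each tube with the ear tag number and put each form inside its own box.

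Meanwhile, the eggs are reason enough to arrange treatment of all twelve heifers with your vet, as they share the same grazing. Check product restrictions if any are in calf and destined for milking, and send faeces from the eight shedders three weeks after dosing to confirm that it worked.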